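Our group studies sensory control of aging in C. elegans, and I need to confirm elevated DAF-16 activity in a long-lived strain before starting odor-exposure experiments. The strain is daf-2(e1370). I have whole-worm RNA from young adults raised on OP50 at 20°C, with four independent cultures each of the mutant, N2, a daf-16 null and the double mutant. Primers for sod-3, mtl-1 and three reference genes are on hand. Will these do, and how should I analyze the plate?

Yes, those primers will do. They can mislead in sensory cilia mutants such as daf-10, where phenotypes require DAF-16 but the expression changes lie mostly among repressed targets. Your strain carries a mutation in the insulin/IGF-1 receptor gene daf-2, for which sod-3 and mtl-1 are well-established induced reporters. Go ahead with the standard assay.

1. Treat the RNA with DNase and reverse-transcribe equal amounts from all sixteen samples. Prepare controls without reverse transcriptase to reveal any genomic DNA.

2. Confirm that each primer pair gives one product and amplifies with close to 100% efficiency, since the usual calculation assumes doubling in every cycle.

3. Run technical replicates and no-template controls. If you need several plates, put all four genotypes from a given culture batch on the same one.

4. Check that the three references are steady across genotypes. Average the technical replicates, then calculate ΔCt as the target Ct minus the mean reference Ct for that sample.

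5. Calculate ΔΔCt as mean daf-2 ΔCt minus mean N2 ΔCt. Its negative is the log2 fold change. Both reporters should be clearly elevated.

6. Make the same comparison between the double mutant and the daf-16 null. Most or all of the induction should disappear. For each reporter, test the interaction between daf-2 and daf-16 genotypes by two-way ANOVA on ΔCt, treating cultures as the replicates.

7. Plot the individual cultures and report fold changes with confidence intervals. If the reporters fail to rise, check the strain's genotype, the staging and the RNA quality first.

Induction of both genes that is lost without daf-16 confirms elevated DAF-16 activity in this strain. You can then begin the odor experiments with no additional markers needed for this baseline check.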